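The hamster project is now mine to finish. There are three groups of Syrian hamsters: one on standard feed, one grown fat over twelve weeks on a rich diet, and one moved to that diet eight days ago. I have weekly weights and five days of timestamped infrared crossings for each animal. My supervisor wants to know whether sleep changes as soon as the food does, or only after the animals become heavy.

My first thought was to count long gaps between crossings as sleep. But in diet-induced obese mice, that conversion can wipe out an excess of an hour or two a day that EEG detects. Gaps of 20, 30, 40 and 50 seconds all fail, so a null that survives several settings would tell me little. My newly switched group raises another concern. Mice can sleep like obese animals about a week into a high-fat diet while staying much more active, so movement could give me the wrong timing.

This knowledge rests on male C57BL/6J mice, without paired recordings, and offers no correction factor. I will have to check whether hamsters behave similarly.

1. I will total each hamster's crossings by light phase and two-hour bin, compare the groups, and call the result locomotor activity. The summary will state that these files leave the sleep question open.
2. I will arrange EEG/EMG for all three conditions, with fresh animals for the recent switch. This is the step that answers my supervisor, so it gets the budget first. Telemetry plus video would give me movement too, though scoring sleep from video would need separate validation.
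3. I will compare weight gain during recording with our existing growth curves. Tethers combined with scant bedding and no nest can prevent normal high-fat gain in mice.
4. Before using crossings for sleep later, I will collect them alongside EEG. Each animal's bias is beam sleep minus EEG sleep. Within each phase, mean obese bias minus mean lean bias gives the comparison error, and I will do the same for the switched group. Those errors must be small beside the expected effects. Any cutoff I tune gets tested on other hamsters.
5. I will regress EEG wake time and activity separately on both current weight and percentage weight change. In mice, wake can follow both predictors while activity follows weight alone.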